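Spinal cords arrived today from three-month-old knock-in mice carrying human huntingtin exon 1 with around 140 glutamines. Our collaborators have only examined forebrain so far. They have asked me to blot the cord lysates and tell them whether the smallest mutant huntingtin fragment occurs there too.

I will probe with mEM48, beginning at 1:50, to catch soluble fragment and aggregates, because 1C2 can miss this species at native levels despite the repeat. Everything, stack included, goes onto nitrocellulose, as PVDF can lose it. Even from a longer allele, it should appear near 50 kDa on a Tris-glycine gradient, or around 100 kDa on Tris-acetate. I therefore need a repeat-matched exon 1 control beside wild type. Findings differ among labs, so I will validate detection in knock-in cortex before calling any cord negative.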